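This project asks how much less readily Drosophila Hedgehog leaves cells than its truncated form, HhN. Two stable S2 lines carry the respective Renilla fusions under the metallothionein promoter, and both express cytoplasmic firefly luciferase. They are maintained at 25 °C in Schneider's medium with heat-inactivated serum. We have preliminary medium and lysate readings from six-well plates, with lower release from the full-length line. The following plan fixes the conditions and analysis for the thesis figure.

**Rationale.** The preliminary gap may partly reflect incomplete maturation. S2 cells obtain all their sterol from the medium, and even complete medium can provide too little cholesterol for overexpressed Hh to cleave itself. The precursor remains mostly in the endoplasmic reticulum, where it emits light that is easily attributed to membrane-anchored Hh.

**Culture conditions.** The essential change is to supplement both lines ahead of induction and during it. They will spend five days in complete medium with water-dispersible cholesterol, replenished whenever medium is replaced. Induction will last 36 hours in fresh supplemented medium with 100 µM copper sulfate. The starting strength is 1×, made with 40 µL of 250× stock per 10 mL.

**Dose selection.** A pilot will cover 0, 0.5×, 1× and 2×, with carrier alone where obtainable. An antibody to the signalling domain will detect processed fusion near 56 kDa and precursor near 80 kDa. The working dose will be the smallest that brings f = processed/(processed + precursor) to a plateau while firefly activity and cell appearance remain normal.

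**Primary outcome.** For each well, we will compute R = medium activity/lysate activity from the Renilla readings. Increases in both f and R for Hh, unaccompanied by an increase for HhN, will indicate that the original medium was limiting.

**Residual precursor.** We will also calculate R/f, which assumes that the two forms are equally luminescent and that only the processed one is released. If half the cellular protein is precursor, R understates release relative to mature protein about twofold.

**Reporting.** The figure will show R with f and the cholesterol dose. We will not translate the difference between lines into anchor strength. HhN builds up in the endoplasmic reticulum and Golgi and is more sensitive to COPII depletion, so it does not represent unhindered secretion.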